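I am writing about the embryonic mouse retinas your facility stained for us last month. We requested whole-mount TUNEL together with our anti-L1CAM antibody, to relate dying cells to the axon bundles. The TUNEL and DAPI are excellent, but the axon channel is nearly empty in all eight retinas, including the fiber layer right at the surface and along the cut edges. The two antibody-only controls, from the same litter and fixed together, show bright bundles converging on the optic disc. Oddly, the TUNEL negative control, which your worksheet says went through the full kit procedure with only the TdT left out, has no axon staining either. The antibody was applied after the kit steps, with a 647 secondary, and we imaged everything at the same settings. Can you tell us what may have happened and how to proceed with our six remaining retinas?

Most likely, the kit's pretreatment destroyed the L1CAM epitope before the antibody was applied. Many TUNEL protocols use proteinase K, which readily digests exposed surface proteins such as L1CAM, though we need to confirm that step against the worksheet. Your negative control shows that TdT is not responsible, the antibody-only controls clear the fixation and antibodies, and the empty surface and cut edges argue against poor penetration. If the run used heat or solvent instead, that would be the next suspect. I am sorry this cost you those samples.

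For the remaining retinas, I would omit the protease and permeabilize with 0.5 to 1% Triton X-100 in PBS for one to two hours at room temperature, which is often enough for embryonic retina. We would then run TUNEL and stain for L1CAM exactly as in the successful controls.

Before committing all six, we should cut one into quarters. One piece would get antibody alone, one the original procedure, and one the Triton version. The fourth would get primary and secondary antibodies first, then 20 minutes in 4% paraformaldehyde, then TUNEL with a shortened digestion. That last order is the fallback if detergent alone gives weak TUNEL. We would choose the condition that preserves the bundles while matching the original procedure for labeled nuclei at depth, since incomplete permeabilization would undercount dying cells. The other five can wait at 4°C in PBS with azide, washed out well before use.

If neither works, cleaved caspase-3 staining needs no protease and pairs well with L1CAM given different host species, although it marks a somewhat different population of dying cells.

Please keep the eight stained retinas cold and dark. More L1CAM antibody is unlikely to help, but beta III tubulin or neurofilament may have survived, so restaining one in the 647 channel could rescue the set. Even brief digestion may have cost the axons their tubulin labeling too, so we should stain an undigested piece alongside to tell epitope loss from a failed stain.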